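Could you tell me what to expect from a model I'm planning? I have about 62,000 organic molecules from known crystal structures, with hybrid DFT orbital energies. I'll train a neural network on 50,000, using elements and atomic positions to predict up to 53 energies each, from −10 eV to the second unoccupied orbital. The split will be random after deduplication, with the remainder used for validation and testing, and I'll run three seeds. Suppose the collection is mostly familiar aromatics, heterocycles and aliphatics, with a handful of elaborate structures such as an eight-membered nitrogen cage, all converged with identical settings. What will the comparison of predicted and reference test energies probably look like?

Expect predicted and reference energies to form a tight band along the diagonal, with a slope near one, little overall offset and a sparse scatter of larger misses. With an architecture suited to molecular geometry, a rough expectation is a mean absolute error of 0.1 to 0.2 eV, and the three seeds should give very similar overall scores.

Orbital energies depend systematically on functional groups, conjugation and geometry, and 50,000 molecules provide many examples of the common motifs. A random split means that most test molecules will have chemical relatives in training. The energies also span roughly 10 eV, so errors of this size will look small on the plot. Accuracy will vary somewhat between orbitals, because levels can change order between similar molecules and some depend on long-range conjugation or electrostatics.

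You might wonder whether the elaborate structures could pull the fit away from everything else. To do so, they would need to be numerous or carry enormous errors, as failed calculations might. Yours are a handful of converged calculations at the same level of theory. For illustration, ten molecules with five times the typical error would contribute only about 0.5% of a squared-error loss over 50,000 molecules. A flexible network can accommodate them, or fit them poorly, with almost no effect on ordinary aromatics and aliphatics, so you can leave them in.

If the nitrogen cage or something similarly unusual lands in the test set, its energies may sit visibly off the diagonal because the model has seen little like it. Among thousands of test molecules, it will barely move the mean absolute error, which will be a fair measure of performance on new molecules of the kind in your collection.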